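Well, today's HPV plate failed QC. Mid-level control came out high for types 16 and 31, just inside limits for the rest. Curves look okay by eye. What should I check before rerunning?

First compare the raw MFI of the control and standards with your last few passing plates. With every type near or over the limit, assuming they are all on the high side, I suspect one shared shift, with 16 and 31 simply crossing first.

If control MFI is normal but the standards are low, the curve is inflating the results. This is my best bet, since a shifted curve still looks fine. Make a new series from a fresh aliquot, checking the first dilution carefully.

If the standards are normal and control MFI is high, suspect a control dilution error, evaporation or poor mixing after thawing. Use a fresh aliquot. Disagreeing duplicates or a strongly positive neighbour suggest splashover instead.

If both look normal, check the entered standard values, dilution factors and fit, looking for 80 to 120% standard recovery around the control. An analysis error may need only recalculation. Also glance at blanks and bead counts, and if 16 and 31 alone have moved, check whether those bead lots changed. Look for a gradual trend in those two as well, since weeks at 4 °C can push signals up or down on beads carrying less stable antigens.

On the rerun, use fresh standards and two independent control dilutions, plus today's control aliquot if any remains. Hold today's sample results meanwhile. If it fails again, compare old and new bead and detection lots using only standards and controls before spending more sera.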